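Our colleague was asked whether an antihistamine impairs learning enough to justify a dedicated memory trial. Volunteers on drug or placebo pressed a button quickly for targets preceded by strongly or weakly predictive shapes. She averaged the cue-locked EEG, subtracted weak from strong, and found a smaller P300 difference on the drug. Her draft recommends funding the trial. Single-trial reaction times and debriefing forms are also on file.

**Review:** Hold the recommendation. Drowsy volunteers may learn the shapes yet seldom use them to prepare, which could also shrink this difference. Within each volunteer who reported the rule, pair strong- and weak-cue trials with reaction times within 5, 10 and 15 ms, and average their amplitude differences. Then subtract the slowest third of strong-cue trials from the fastest third. If the first contrast disappears while the second resembles the original, base funding on a direct knowledge test. Published evidence is mixed, so verify the pattern in both arms.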